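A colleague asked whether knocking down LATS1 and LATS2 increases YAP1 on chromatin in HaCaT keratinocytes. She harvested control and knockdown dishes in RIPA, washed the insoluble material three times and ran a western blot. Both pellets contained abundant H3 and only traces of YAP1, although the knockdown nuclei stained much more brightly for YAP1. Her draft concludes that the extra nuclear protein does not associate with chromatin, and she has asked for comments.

Repeat the experiment with the cleavable crosslinker DSP applied to intact cells before drawing that conclusion. YAP1 binds DNA through other proteins, and RIPA can dislodge it. Histones hold far more tightly, so abundant H3 offers no reassurance. Standard fractionation alongside staining would suffice to show nuclear accumulation, but this claim requires complexes that survive washing.

Rinse each 10 cm dish free of medium, since amines use up the reagent. Freshly dilute DSP from DMSO to 1 mM in 6 mL PBS and leave it on the cells for 30 minutes at room temperature. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes, followed by three PBS rinses.

Harvest in 400 µL of reductant-free buffer containing 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS, protease inhibitors and RNase. Centrifuge for 10 minutes at 15,000 × g and 4°C. Wash five times with 400 µL PBS so that residual guanidine cannot precipitate SDS, then resuspend in PBS and collect at 10,000 × g for 2 minutes. Briefly sonicate in LDS sample buffer with DTT and break the crosslinks at 70°C for 10 minutes. Blot equal cell equivalents, looking for retained YAP1, even H3 and little actin.

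A pellet band could still be merely insoluble protein. To test that, sonicate a parallel washed, unreduced pellet in 100 µL guanidine-free lysis buffer. Digest with titrated micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, spin at 20,000 × g for 30 minutes, then reduce and blot both fractions. Expect roughly half the YAP1 to be released, with H3 remaining pelleted.

Laboratories disagree about how much YAP1 escapes, for reasons still unknown, and the evidence for DSP is largely qualitative. She should run untreated dishes alongside and judge both preparations against matched immunofluorescence.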